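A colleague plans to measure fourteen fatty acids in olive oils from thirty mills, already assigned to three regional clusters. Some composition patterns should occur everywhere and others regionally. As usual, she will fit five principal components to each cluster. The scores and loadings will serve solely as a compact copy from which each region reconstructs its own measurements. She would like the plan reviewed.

Separate fits cause trouble when their loadings are compared to decide what clusters share. With moderate noise, even exactly shared components often miss .95 congruence after the most favorable rotation, so that question calls for a joint model.

Here, however, each solution only compresses its own region's data. No decision rests on congruence, and forcing regions to use common loadings cannot reduce the squared reconstruction error with the same number of components. The plan is sound. She should fit each cluster separately and check reconstruction accuracy as she normally does.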